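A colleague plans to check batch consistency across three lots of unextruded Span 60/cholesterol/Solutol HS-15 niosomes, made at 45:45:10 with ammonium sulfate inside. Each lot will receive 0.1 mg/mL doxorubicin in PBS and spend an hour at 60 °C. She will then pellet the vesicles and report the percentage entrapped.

Move the loading hour to room temperature and replace the outside PBS with 0.1 M Tris, pH 9.0. Together these changes should lift measured entrapment from about a fifth to over half. Keeping the heat would roughly halve the Tris figure, likely because these membranes lose their gradient when hot. Much of the uptake in Tris needs no gradient and could be bound or precipitated drug, so crediting the gradient requires no-gradient and vesicle-free controls. She should load all three lots unheated in Tris and report the values as measured entrapment.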